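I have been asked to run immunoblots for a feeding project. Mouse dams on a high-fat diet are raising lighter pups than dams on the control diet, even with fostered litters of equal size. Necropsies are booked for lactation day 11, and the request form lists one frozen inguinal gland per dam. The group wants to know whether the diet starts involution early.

My lysate will speak only for the gland I grind up, whereas the diet reaches all five pairs. Thoracic #3 can involute while inguinal #4 keeps normal markers, so a clean #4 blot cannot exclude involution. I will request both from every dam, however shrunken, lyse them separately, and compare diets within each position for pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. The opposite glands will be fixed to check for alveolar loss. Evidence for this regional split is thin and comes from a mutant, so I need both positions to learn whether it applies here.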